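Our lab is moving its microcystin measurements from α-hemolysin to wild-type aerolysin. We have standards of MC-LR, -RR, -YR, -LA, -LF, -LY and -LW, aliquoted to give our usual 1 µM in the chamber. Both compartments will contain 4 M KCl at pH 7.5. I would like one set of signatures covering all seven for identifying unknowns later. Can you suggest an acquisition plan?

Those aliquots need diluting first. Your new pore captures these peptides so effectively, and retains them so long, that micromolar loading risks replacing their signatures with two-step blocks that often never reopen.

1. Dilute MC-LY and MC-LW at least fortyfold, giving 25 nM or less in cis. Dilute the other five twentyfold, giving 50 nM. The exact upper limits are uncertain, so verify them with a short dilution series.

2. Apply 160 mV throughout. Although 100 mV best separates MC-LR, -RR and -YR, it leaves MC-LF, -LY and -LW sitting in the pore too long.

3. Whenever counts disappoint, examine the current. Stepping or sticking calls for less analyte and a voltage check, while clean events call for more time.

4. Acquire over 500 events per congener with at least three pores, allowing 10-second dwells.

5. Fit Gaussians to the percentage of open current lost, and use those peaks as signatures. Expect two populations from MC-RR at this voltage. Neighboring peaks may differ by only two percentage points, so confirm unknowns by sequential spiking.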